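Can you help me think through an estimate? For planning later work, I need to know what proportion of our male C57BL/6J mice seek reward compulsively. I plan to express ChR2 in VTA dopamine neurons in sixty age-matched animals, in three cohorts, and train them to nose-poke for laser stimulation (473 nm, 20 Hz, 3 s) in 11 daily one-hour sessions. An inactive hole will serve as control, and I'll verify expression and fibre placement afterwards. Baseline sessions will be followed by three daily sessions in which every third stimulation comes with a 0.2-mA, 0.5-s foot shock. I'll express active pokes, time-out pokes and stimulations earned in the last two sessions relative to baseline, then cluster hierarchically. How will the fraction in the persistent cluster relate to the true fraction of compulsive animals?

If your estimate proved wrong despite good histology and a quiet inactive hole, I would look first at the shock, since neither check tells you how aversive it was. Mice that barely felt it would persist and be counted as compulsive. To shift the fraction much, though, a sizeable minority would have to find it nearly innocuous. A 0.2-mA shock is mild but normally detectable, and your animals share strain, sex and age. Sensitivity differences should therefore move a few borderline mice, and are unlikely to create the persistent group. Checking grid current and comparing flinch thresholds afterwards would confirm this cheaply.

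Unequal reward strength could also mimic unequal compulsion. However, verifying expression and placement removes the gross failures, and normalising to baseline stops high responders from counting as persistent merely because they poke more. I would expect only a modest residual effect.

Finally, hierarchical clustering will divide even a continuum, and your three measures are correlated. This matters if many mice suppress only partly, but much less if they mostly either continue or quit, as is plausible with such a strong reinforcer. The distribution of baseline ratios will show you which applies.

The persistent fraction should be a reasonable estimate of the proportion that is compulsive, defined as continuing despite this punishment, with no strong bias in either direction. Sixty mice give a 95% margin of roughly 12 percentage points either way. Use it to plan work with the same stimulation and shock settings, since a different reward or current would change the proportion.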